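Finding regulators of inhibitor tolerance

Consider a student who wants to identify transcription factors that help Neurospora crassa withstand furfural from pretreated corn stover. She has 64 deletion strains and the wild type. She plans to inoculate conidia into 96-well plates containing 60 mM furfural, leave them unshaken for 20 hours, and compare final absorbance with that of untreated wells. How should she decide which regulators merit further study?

She should test every strain on agar as well as in liquid before eliminating any. At this concentration, a deletion can fare some 40% worse than wild type on agar while showing neither extra lag nor extra inhibition in the wells.

Why should the formats disagree? A reasonable guess is that the same dose is too brief a challenge in liquid, where it delays wild type for hours, against almost two days on agar, though it could equally be that early absorbance misses faults in sustained hyphal extension.

The screen has five steps.

First, prepare both formats at 0, 15, 30 and 60 mM, with wild type in each run. The highest dose is insufficient by itself, because certain differences appear only under moderate stress.

Second, collect complete liquid curves. One serviceable arrangement uses 200 µl of Vogel's medium with 1.5% sucrose and 2 × 10^6 conidia/ml, held still at 34 °C. Read at 490 nm every 15 minutes for 20 hours, subtract blanks with the same furfural content, and record lag and final growth.

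Third, measure colonies for several days, noting when growth resumes and how fast the front then advances. For each strain, divide the treated extension rate by the untreated rate. A ratio below wild type's indicates sensitivity even in a mutant that always grows slowly.

Fourth, count germinated conidia at four and six hours, with and without 30 mM furfural. A mutation can alter germination, lag or growth independently, so keep the three scores apart.

Fifth, repeat any difference. The deleted regulator is the likely cause, and the test is to put its gene back and repeat the assay in which the difference appeared. An agar hit must be checked on agar.

The student should pursue every strain that differs reproducibly on any measure, and set aside only those that resemble wild type on all of them.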